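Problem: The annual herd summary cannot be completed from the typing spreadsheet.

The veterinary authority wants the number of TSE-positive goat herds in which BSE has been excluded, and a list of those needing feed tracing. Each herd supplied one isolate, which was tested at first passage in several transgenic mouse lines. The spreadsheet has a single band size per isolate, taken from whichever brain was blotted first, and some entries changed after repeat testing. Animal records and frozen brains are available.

Likely cause: One brain's band has been treated as a property of the isolate, although the recipient also shapes it. BSE can give 21K in a minority of tgShpIX mice even when tg501 mice, with identical PrP, give only 19K. Scrapie frequently gives 19K in bovine PrP mice. Counting bands could therefore clear the wrong herds and send tracing teams to others needlessly.

Remedy: Reclassify the isolates before counting herds.

1. Collect results for ovine ARQ, ovine VRQ and bovine PrP mice given aliquots of the same homogenate. Keep each line separate, with its own BSE and scrapie references.
2. Remove negative animals lost before day 100, and calculate the fraction positive.
3. Convert mean survival among positives into a weight. Use 1.00 below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 for 600 or more. Multiply by the fraction positive to obtain transmission efficiency.
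4. Mark an isolate BSE-like if its VRQ efficiency is less than both its ARQ and bovine efficiencies. This comparison is the main evidence that the spreadsheet lacks.
5. Record how many positive brains are 19K, 21K or mixed. A few 21K brains neither clear an isolate nor prove contamination, and any 19K needs weighing against the other results.
6. Examine glycoforms in bovine PrP mice. BSE is mainly diglycosylated, while 19K arising from scrapie is much less glycosylated. If RIII mice were included, expect 19K from BSE and 21K from scrapie.
7. Count a herd as "BSE excluded" only where its isolate's transmission profile and blots both indicate scrapie. List concordant BSE-like cases for tracing. Report conflicts and uniformly poor transmission separately as unresolved.

State in the summary that this approach has a small evidence base, is sensitive to low titre and has not been tested on BSE–scrapie mixtures. Verify that your own references classify correctly before submitting totals.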